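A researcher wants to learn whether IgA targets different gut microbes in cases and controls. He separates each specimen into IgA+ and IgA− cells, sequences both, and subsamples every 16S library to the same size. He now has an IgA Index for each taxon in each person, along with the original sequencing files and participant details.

**1. What must he retrieve from the original files, and why?**

He needs each person's rel_depth = log2(IgA+ reads / IgA− reads). Unequal starting depths can shift the index even after equal subsampling.

**2. How does he use it?**

Since the shift is poorly understood, he tests rel_depth against index profiles by Euclidean PERMANOVA. He then models each taxon as index ~ group + rel_depth + batch + age + sex, reporting group effects with and without rel_depth.

**3. When would this fail?**

If cases and controls share almost no rel_depth range, he must resequence or report that depth and disease are inseparable.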